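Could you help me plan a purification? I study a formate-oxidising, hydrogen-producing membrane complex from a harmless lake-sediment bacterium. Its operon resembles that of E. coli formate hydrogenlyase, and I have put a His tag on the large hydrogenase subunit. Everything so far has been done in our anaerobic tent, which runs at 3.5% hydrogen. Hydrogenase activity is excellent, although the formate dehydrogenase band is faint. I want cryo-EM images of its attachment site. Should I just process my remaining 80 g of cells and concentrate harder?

Before scaling up, I would try purifying some in air. The E. coli enzyme comes through purification under hydrogen with high hydrogenase activity but hardly any of its formate dehydrogenase, FdhF. In air it keeps a portion. Concentrating is unlikely to restore a subunit that has already washed away.

The evidence covers only that enzyme, and the proposed cause, reduction of a neighbouring subunit by hydrogen, is unproven. Test yours as follows.

1. Divide 20 g from one batch equally. Take one half through every stage in the tent and the other through every stage on the bench. Match the lysis method, buffers and timing so that only the atmosphere differs.
2. Use your established buffers, or start with 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Spin the lysates at 4,000g for 15 minutes, then at 100,000g for one hour.
3. Give the membranes an hour in 0.5% LMNG, and carry 0.005% forward.
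4. Purify on nickel. A 50 mM imidazole load and wash suits a ten-histidine tag, but a shorter tag may need less.
5. Gel-filter without imidazole and examine each peak, because air may also detach the membrane arm.
6. Identify the co-eluting formate dehydrogenase by mass spectrometry. For each half, divide its band intensity by that of the tagged subunit. **Let this ratio decide**, since hydrogenase activity and peak shape can both look excellent without the subunit.
7. Check the yield, then scale up the condition with better retention and keep that atmosphere through grid freezing.

If air wins, expect incomplete occupancy and possibly a large loss of activity. Call the structure air-exposed, be wary of details near the active site and membrane junction, and keep using the tent for kinetics. You could also test a hydrogen-free anaerobic sample, but I cannot promise it would preserve both properties.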